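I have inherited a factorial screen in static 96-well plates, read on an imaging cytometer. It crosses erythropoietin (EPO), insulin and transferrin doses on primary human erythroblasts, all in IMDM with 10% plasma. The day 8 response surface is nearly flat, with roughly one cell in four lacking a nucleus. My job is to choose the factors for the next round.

Every well shares one base, so this design cannot reveal whether IMDM is holding differentiation back, as it can despite added plasma. Human plasma-like medium (HPLM) may roughly double day 8 enucleation and raise cell numbers. I will make the base my next factor, giving both media just 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Since the supporting evidence is narrow, I will pair at least three donors at matched density and feeding. I will rank wells by viable count × enucleated fraction ÷ cells seeded.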